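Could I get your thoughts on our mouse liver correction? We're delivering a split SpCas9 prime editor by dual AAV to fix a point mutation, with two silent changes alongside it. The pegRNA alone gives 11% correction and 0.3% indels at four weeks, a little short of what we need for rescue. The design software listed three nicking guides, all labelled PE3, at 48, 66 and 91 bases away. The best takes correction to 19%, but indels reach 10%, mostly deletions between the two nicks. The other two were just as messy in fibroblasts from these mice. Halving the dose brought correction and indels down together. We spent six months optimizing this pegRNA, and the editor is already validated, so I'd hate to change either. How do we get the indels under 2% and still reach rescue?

I'd look by hand for a PE3b nicking guide at both NGG and NAG PAMs, using the fully edited sequence, including both silent changes. The software may have ignored NAG and those changes. A PE3b guide nicks the unedited strand mostly after editing, largely avoiding the paired nicks behind your deletions. SpCas9 recognizes NAG weakly, but that can suffice for this nick.

Look for an opposite-strand NGG or NAG that your changes create, or one that puts them in the guide's seed, preferring NGG if equally selective. Compare candidates against pegRNA alone in your fibroblasts and require higher correction, since a NAG guide may look clean simply because it's inactive. Then confirm in liver at the original dose. Indels under 2% are plausible, though correction may fall short of 19%.

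If neither PAM gives a working guide, drop the nick and try eight to twelve weeks, or a modestly higher dose if tolerated. You're close already, and editing can keep accumulating with AAV, so I'd include that arm either way.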